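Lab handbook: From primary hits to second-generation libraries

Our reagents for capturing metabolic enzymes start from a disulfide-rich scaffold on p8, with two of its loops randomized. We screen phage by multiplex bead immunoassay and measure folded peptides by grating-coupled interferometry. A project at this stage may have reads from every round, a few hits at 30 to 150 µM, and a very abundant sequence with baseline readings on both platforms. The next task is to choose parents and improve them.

1. Keep any clone that enriched early and became dominant, together with the best confirmed binder. Log it as a provisional parent with unconfirmed binding. Requiring a positive assay can eliminate the best parent, because repeated selection with avidity recovers binders that our instruments miss, and initial affinity need not predict improvement.

2. Titrate its phage to a usable signal and add a confirmed peptide as competitor. Inhibition suggests overlapping sites. A negative result leaves another site possible.

3. Substitute NNK at each non-cysteine position individually, across all loops. Pool, pan for about two rounds, and sequence. With amino acid frequencies F0 before and F1 after selection, score increases as (F1−F0)/(1−F0) and decreases as (F1−F0)/F0. This maps the peptide without needing a Kd.

4. Inspect the map. Conserved residues may support binding or folding, while preferences in untouched loops suggest extra contacts. Pan without target as well, and abandon candidates whose recovery and preferences stay the same. This control matters because the evidence for rescuing such clones is thin and growth artifacts remain possible.

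5. Fully randomize each untouched loop in its own library, leaving the original binding loops fixed. Do this on p8, since an early switch to monovalent display can lose the whole lineage.

6. Move about ten improved clones to monovalent p3 and retain those above twice background in phage ELISA. If none qualifies, continue on p8 or change parents.

7. Build and pan p3 libraries from the retained clones. Randomize promising secondary loops fully and the original loops with 70:10:10:10 nucleotide mixtures. The resulting mutation rate of about 50% per residue explores alternatives while preserving many contacts.

8. Measure several descendants as folded synthetic peptides by SPR, because matching ELISA signals can hide large affinity differences.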